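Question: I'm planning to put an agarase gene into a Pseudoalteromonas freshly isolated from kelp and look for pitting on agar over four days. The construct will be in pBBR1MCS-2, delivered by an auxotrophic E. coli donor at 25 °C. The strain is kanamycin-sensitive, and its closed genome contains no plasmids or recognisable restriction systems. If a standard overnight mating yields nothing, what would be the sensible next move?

Best answer: Restriction is everyone's first suspect, but your genome puts it well down the list.

Notice that your only measure of delivery is growth many generations later. That also demands inheritance, here from an origin that evolved in another kind of bacterium. When an origin and a cell's replication proteins work poorly together, incoming molecules are never multiplied, and sending in more of them achieves nothing.

If that describes pBBR1 in your isolate, longer matings or a switch to electroporation would leave the plates just as bare, and you might discard a perfectly tractable strain. This is conjecture for your organism. My reason for raising it is Psychrobacter, where pBBR1MCS-2 can fail until it is given a replication region from one of the genus's own plasmids. That suggests a replication problem, though the molecular cause is unknown. Not every lab sees it, and at least one strain can be complemented with the ordinary vector.

I would therefore test the replicon, ideally before you clone the agarase. Get a shuttle with a native Pseudoalteromonas replicon, an E. coli origin, a usable marker and an origin of transfer. Run parallel matings into your isolate with that and pBBR1MCS-2, neither carrying an insert. Success with the shuttle alone would point to replication. Two failures would call for a mating with a known permissive host to verify transfer, followed by a look at selection and other replicons. When colonies appear, purify them, extract the plasmid to confirm that it is intact, and check retention after four days without antibiotic. Put the agarase into that validated vector.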